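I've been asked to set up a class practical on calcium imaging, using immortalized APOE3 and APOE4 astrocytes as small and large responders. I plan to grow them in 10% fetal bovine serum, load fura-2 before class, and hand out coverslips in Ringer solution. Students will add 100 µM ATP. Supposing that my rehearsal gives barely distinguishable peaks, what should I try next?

Before changing the dose, I should ask what my preparation does to the cells. Living material responds to handling, and some specimens respond far more than others. Cutting corners into chick retina tends to set off a wave that suppresses its light responses, probably through minor injury, although mouse retina is less sensitive to such injury.

My equivalent is the wait in Ringer, and the susceptible line is APOE3. My small responder would become a large one, and I might discard perfectly good stocks.

The known behaviour of these lines is that 2-5 minutes without serum brings APOE3 peaks up to APOE4 levels, abolishing a roughly 2.5-fold contrast. Lipoprotein loss is the likely reason, and hurrying the students won't help. I'll try Krebs-HEPES with 10% serum for washing, holding, recording and diluting ATP. Five minutes back in serum restores the contrast, so a 20-30 minute rest after loading is ample. One bench can then test withdrawal deliberately, as a separate exercise.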